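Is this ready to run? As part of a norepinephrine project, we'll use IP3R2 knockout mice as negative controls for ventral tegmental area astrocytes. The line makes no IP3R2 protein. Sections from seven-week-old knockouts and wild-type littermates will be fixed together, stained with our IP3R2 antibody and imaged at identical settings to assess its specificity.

Expecting a knockout to read zero is risky when other proteins can do the missing one's job. Live calcium imaging in this region is an example. Probably through other IP3 receptors, some 90% of knockout somata can respond to norepinephrine, with plateaus a third as high as wild-type oscillations. Results vary among labs, so that experiment requires confirming wild-type responses and comparing size and shape.

But substitution needs a functional readout, and you are detecting the protein itself. No related channel can put IP3R2 back. Any staining left in the knockout is background or off-target binding, which is just what your control is meant to reveal. Go ahead and stain both genotypes together as planned.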